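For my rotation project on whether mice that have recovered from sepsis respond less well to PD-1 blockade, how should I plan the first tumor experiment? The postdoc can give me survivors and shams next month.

I'd compare survivors and shams, each given anti-PD-1 or isotype, using a tumor that responds reliably so that a loss of efficacy can show. Assuming B6 mice, use MC38.

1. This month, confirm that your animal protocol covers the work, test the cells for mycoplasma, and pilot the treatment in healthy mice, since MC38 stocks vary in responsiveness.
2. Request 10 to 12 mice per group, matched for age, sex and antibiotic exposure. Tell the postdoc now so they can allow for sepsis deaths.
3. At a fixed interval after sepsis, say four weeks, record weights and take blood for T-cell counts. Inject 500,000 cells subcutaneously into the flank.
4. At 50 to 100 mm³, usually around day 7, randomize within survivors and shams, mixing treatments within cages. Give 200 µg of RMP1-14 or isotype intraperitoneally every three days for three doses.
5. Measure tumors blind three times weekly until approved endpoints.
6. Compare growth rates, testing the interaction between sepsis and treatment, because sepsis may change untreated growth too. These numbers will only detect a large effect.

If survivors are scarce, keep all four groups and repeat across two cohorts, including cohort in the analysis.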